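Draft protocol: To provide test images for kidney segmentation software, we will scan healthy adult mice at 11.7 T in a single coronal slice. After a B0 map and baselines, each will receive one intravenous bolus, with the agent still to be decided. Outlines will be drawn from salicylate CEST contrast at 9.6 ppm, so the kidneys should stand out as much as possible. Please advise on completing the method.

Comments: The undecided step involves transport through a living body, where test-tube brightness is an incomplete guide. A silent compound that is rapidly activated may put more of the visible product in an organ than injecting that product does.

Here esterases convert silent aspirin to salicylate in minutes. Defaulting to sodium salicylate could forfeit about two thirds of your contrast and make the software look worse than it is. On limited evidence, aspirin DL-lysine gives the faster, stronger kidney signal, apparently because it is delivered better.

1. Freshly dissolve aspirin DL-lysine in sterile water at 98 mg/mL (300 mM).
2. Inject 100 µL, confirming tolerability of this high dose in a pilot.
3. Alternate ±9.6 ppm for 60–70 minutes, saturating at 6 µT for 3 seconds.
4. Subtract the baseline and segment the images from 30–40 minutes.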